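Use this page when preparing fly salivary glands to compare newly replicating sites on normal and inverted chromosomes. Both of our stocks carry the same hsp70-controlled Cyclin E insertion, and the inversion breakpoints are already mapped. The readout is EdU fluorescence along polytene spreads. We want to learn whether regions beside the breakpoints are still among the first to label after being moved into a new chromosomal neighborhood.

1. Collect third instars just short of pupation, because ongoing endocycles in younger glands mask induced replication.
2. **Warm them for 30 minutes at 35 °C** in a damp, vented tube. A routine 37 °C shock makes entry slow and ragged, probably through variable recovery from arrested transcription. The resulting stage differences could pass for an inversion effect.
3. Rest them at room temperature for 70–90 minutes, the window in which nuclei enter S phase, and dissect.
4. Label for 7–10 minutes with 4 µM EdU in PBS. Fix immediately to preserve the stage.
5. Calibrate each stock every ten minutes between 60 and 100 minutes against stage-matched unshocked larvae. The recipe rests on qualitative evidence from SuUR mutants raised at 18 °C, so your timing may differ.
6. Select the first time when nearly every nucleus has an early pattern, with bright open regions and unlabeled compact bands. Counting positive nuclei cannot demonstrate synchrony.
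7. Confirm breakpoint patterns in natural S phases, since induction may not reproduce every locus. Discard collections later than about three hours, when induced and natural rounds become confusable.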